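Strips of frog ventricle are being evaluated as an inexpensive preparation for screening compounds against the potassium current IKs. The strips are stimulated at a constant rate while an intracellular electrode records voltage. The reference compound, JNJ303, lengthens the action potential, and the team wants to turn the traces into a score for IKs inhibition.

An action potential ends as net outward current returns the membrane to rest. Falling through a voltage ΔV takes roughly T = CΔV/I, where C is capacitance and I is that current.

Write the duration at 80% repolarization as APD80 = APD25 + (APD80 − APD25). The first term covers the early plateau, and the second approximates phase 3, which IKr and IKs help drive. Either term can raise the total, so APD80 alone identifies no current. Thus JNJ303 can prolong zebrafish APD80 through an early delay while barely blocking zebrafish IKs channels.

Removing a current i during phase 3 adds the time ΔT = CΔV/(I − i) − CΔV/I, giving ΔT/T = i/(I − i).

Two tests follow. Because ΔT is positive, require APD80 − APD25 to increase beyond control drift. Because reducing I magnifies the effect, block IKr with E4031, await a stable baseline, and require greater prolongation when the compound is added too.

This simplified argument does not establish how frog tissue behaves. Before scoring anything, run both tests and voltage clamp frog Kv7.1 with and without KCNE1 to confirm block.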